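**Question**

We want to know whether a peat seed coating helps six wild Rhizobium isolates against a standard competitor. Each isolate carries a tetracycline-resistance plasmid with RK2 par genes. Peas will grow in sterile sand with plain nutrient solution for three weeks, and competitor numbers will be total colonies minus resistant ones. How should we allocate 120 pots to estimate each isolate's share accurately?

**Model answer**

Before dividing up pots, notice that identity is read from an optional trait after weeks of unselected growth. Lineages that drop such a trait accumulate in every replicate, so replication cannot remove the error. Growth also distorts counts in T cells carrying an HIV reporter, though by a different route: viral copies per cell decline, probably because cells expressing them are outgrown, and late samples understate the original integration.

In these pots, an isolate's plasmid-free offspring would be credited to its rival. At half retention, an evenly matched isolate would appear threefold worse, however small the error bars, and a useful coating could look inadequate.

Some pots must therefore go to measuring retention, since par genes fail to keep these plasmids in some wild isolates, perhaps a quarter. First test each strain after about 20 antibiotic-free generations. Then reserve, for example, 36 pots for single-strain controls, three per isolate with and without coating, leaving seven per competition treatment. At three weeks, plate the controls nonselectively and patch at least 100 colonies each onto tetracycline. Wherever loss appears, identify sensitive colonies from the mixtures by strain-specific PCR before calculating shares.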